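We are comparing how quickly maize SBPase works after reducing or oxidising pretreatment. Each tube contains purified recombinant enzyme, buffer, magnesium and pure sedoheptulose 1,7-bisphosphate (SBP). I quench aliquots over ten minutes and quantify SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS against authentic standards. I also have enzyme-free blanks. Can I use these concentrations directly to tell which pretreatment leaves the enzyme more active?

Yes, you can use them as measured. SBP values become doubtful in extracts of maize or cassava leaves, where much of the peak takes up no label from ¹³CO₂ and may represent a sequestered pool or another leaf compound. Your tubes hold purified enzyme and substrate that you added yourself. There is no leaf material to contribute either, so a labelling experiment would add nothing.

Begin by confirming that the readings fall within your calibration range. Subtract the S7P in the matching enzyme-free blank, then plot S7P formed against time. Fit the early, linear portion and divide the slope, expressed as amount per minute, by the mass of enzyme to obtain specific activity. As a routine check, the SBP lost should match the S7P gained.

Compare those activities across independent replicates at the same pH, temperature, magnesium and starting substrate concentration. SBP:S7P will fall faster with the more active enzyme, but initial rates are the better figures to report, because the ratio changes throughout the reaction.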